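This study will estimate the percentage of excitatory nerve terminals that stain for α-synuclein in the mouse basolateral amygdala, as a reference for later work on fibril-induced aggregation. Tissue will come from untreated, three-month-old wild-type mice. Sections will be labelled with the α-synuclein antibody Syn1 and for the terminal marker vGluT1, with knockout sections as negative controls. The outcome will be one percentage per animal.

Analysis will use Syn1 alone. Antibody choice becomes a problem in this region a month after fibrils are injected into the striatum, when Syn1 labels far fewer vGluT1 terminals than another antibody, Syn9027. These animals are wild-type and receive no fibrils, and in such tissue both antibodies label most terminals.

We will select terminals by vGluT1, subtract background from their Syn1 signal, and apply one cutoff set from the knockout sections. For each mouse we will calculate 100 × positive terminals / terminals measured, then report the mean and spread across mice.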